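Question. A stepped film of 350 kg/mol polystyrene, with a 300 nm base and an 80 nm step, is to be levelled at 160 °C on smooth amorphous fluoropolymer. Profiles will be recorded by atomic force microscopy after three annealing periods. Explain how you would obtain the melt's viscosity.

Model answer. The calculation requires a boundary value that is usually assumed, and a wrong assumption displaces the fitted quantity without spoiling the fit. Likewise, a voltage dye calibrated with overstated sodium and chloride permeabilities gives a smooth curve but an exaggerated sensitivity.

Here the assumed value is the slip length b. Setting it to zero divides the viscosity by about 1 + 3b/h₀, with mean thickness h₀ = 340 nm.

For this system, b plateaus near 300–350 nm above roughly 100 kg/mol, its scale being monomer size times monomers between entanglements. Tens of nanometres holds only for short chains. The error is thus fourfold.

I would anneal an identical film on bare silicon alongside, fit surface tension over viscosity with b = 0, and calculate viscosity from the known surface tension. Fixing that ratio, I would fit only b on the fluoropolymer, expecting about 340 nm.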